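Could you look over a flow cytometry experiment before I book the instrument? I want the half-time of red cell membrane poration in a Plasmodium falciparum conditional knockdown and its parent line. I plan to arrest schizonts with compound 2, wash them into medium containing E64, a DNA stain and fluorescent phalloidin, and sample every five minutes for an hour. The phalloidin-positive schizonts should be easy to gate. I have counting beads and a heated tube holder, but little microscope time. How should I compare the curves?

Half-times read from those curves could be about twice too long, and the lines could look alike even if their timing differs. E64 preserves porated cells by blocking host cell rupture, but it also delays vacuole rupture and poration and spreads them out. Giving it to both lines does not cancel this, because your gene may act through a protease that E64 inhibits.

Take your kinetics from tubes without E64. Poration then precedes rupture by only seconds, so follow the disappearance of intact schizonts.

1. Hold both lines in 1 µM compound 2 for the same period, between 4 and 6 hours. Count a sample of each against beads.
2. Wash into E64-free medium at 37°C and call washout time zero. Carry a portion through the same washes with compound 2 present to measure handling losses.
3. Begin sampling at a fixed time within about 4.5 minutes. Run a pilot to about 30 minutes, sampling every minute or two, and set the final window from that curve.
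4. Count intact schizonts per bead, using DNA signal and scatter to exclude merozoites and rings. Record egress preceding the first sample as occurring at or before that time, since dropping it makes a fast line look slower.
5. Report the fraction that never ruptures and the time by which half the ruptures have occurred. This time is an upper bound on the poration half-time for those cells.
6. Keep separate E64 and phalloidin tubes to ask whether the knockdown porates at all.
7. Use your microscope time to verify the gate and confirm any abnormal morphology in schizonts never exposed to compound 2.

Laboratories report mixed results on the delay, and evidence for hidden phenotypes is thin. Check whether phalloidin entry with E64 lags behind rupture without it, and compare the knockdown-minus-parent difference under both conditions across independent experiments.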